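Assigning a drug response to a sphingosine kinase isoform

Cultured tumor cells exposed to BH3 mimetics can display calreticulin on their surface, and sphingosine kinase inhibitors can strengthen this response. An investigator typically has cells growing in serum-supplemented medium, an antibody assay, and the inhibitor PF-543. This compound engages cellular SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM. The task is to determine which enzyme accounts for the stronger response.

Matching the effective dose to these ranges assumes that blocking an enzyme deprives cells of its product. Serum undermines that assumption because it contains sphingosine-1-phosphate (S1P), which acts on surface receptors and can be taken up. Complete SphK1 inhibition, or even a knockout, may consequently appear ineffective. A micromolar requirement in ordinary serum cannot establish that SphK2 is involved.

The essential measure is to use delipidated serum from the first experiment. Seed cells in complete medium, wait 24 hours, and rinse. Apply every treatment in 5% delipidated FBS, and maintain a comparison arm in 5% ordinary FBS, ideally lot-matched.

Next, select a stimulus that leaves room for enhancement in each arm. Lipid-deprived cells may be more sensitive, and 0.25 µM ABT-263 with 0.125 µM AZD-5991 is a reasonable starting point for them. Apply a PF-543 dilution series for 20–24 hours, both alone and with the stimulus. The decisive concentration is 100 nM, whereas 5 µM cannot distinguish the isoforms. Within each medium, calculate:

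Enhancement = signal with stimulus and inhibitor ÷ signal with stimulus alone.

Nanomolar enhancement in delipidated serum indicates that SphK1 inhibition can suffice under those conditions. The increase may be less than twofold, so replication matters. SphK2 or an unrelated target becomes the better explanation when micromolar doses remain necessary despite lipid removal and confirmed SphK1 inhibition.

Finally, test the assignment. Albumin-bound S1P, returned at the concentration measured in ordinary medium, should suppress the nanomolar effect if it is the masking agent. Genetic tests also belong in delipidated serum, where excess SphK1 would be expected to lower calreticulin. Micromolar ABC294640 cannot settle the question, since it engages SphK1 as well.

These checks matter because the evidence is narrow and S1P's role remains unproven. Delipidation removes other lipids and may change drug availability, and nanomolar activity may not extend to S1P-rich conditions in vivo.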